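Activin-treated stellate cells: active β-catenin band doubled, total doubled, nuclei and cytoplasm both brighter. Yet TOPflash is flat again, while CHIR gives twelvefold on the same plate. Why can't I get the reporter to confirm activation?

Your reporter is probably right, and activin is raising β-catenin abundance without driving TCF transcription. CHIR shows that the assay works. Active and total rose together, so the active fraction is unchanged, and brighter staining in both compartments does not establish nuclear enrichment. TGFβ, which shares SMAD2/3 with activin, can raise all these pools in fibroblasts without canonical activation. This varies between systems and may not hold for activin in stellate cells, so check it.

1. Most likely, the extra protein is junctional or otherwise transcriptionally idle. The "active" antibody also detects cadherin-bound β-catenin. Blot cytosolic, membrane and nuclear fractions, and measure background-subtracted nuclear to cytoplasmic ratios per cell in your existing images. Expect a rise with CHIR, and a flat or lower ratio if the protein is simply accumulating.
2. A weak or transient response could fall below the reporter's sensitivity. Titrate CHIR until β-catenin merely doubles, and see whether TOPflash detects that.
3. Activin might affect your normaliser, so inspect raw firefly and Renilla counts separately.

The quickest decider is AXIN2 qPCR at 6, 24 and 48 hours, with CHIR alongside and phospho-SMAD2 at one hour to confirm the activin response. If AXIN2 rises, trust the endogenous gene and check that the induction disappears with β-catenin knockdown. If it stays flat or falls, stop repeating TOPflash and report increased β-catenin without detectable canonical activation.

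The protein could still matter through SMAD cooperation, which TOPflash wouldn't see. To test that, ask whether the knockdown blunts activin's induction of ACTA2 or COL1A1.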